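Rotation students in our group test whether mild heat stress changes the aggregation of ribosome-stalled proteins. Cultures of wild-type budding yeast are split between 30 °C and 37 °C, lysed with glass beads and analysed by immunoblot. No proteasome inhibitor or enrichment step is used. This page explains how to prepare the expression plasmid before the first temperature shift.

Stalled chains can carry alanine-threonine tails without forming detectable aggregates. Removing lysines secures the tailing, but the carrier should also stay abundant.

1. Choose HA-tagged Protein A ZZ with arginine replacing every lysine, because it tolerates that change. Lysine-free GFP accumulates poorly and, stalled by rare arginine codons, shows no aggregates in simple lysates.
2. Add a hammerhead ribozyme with no preceding stop, because ZZ stalled on cleaved mRNA aggregates conspicuously.
3. Keep both elements, since their individual contributions are unresolved.
4. Look for a very slow smear at 30 °C first, to establish your baseline.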